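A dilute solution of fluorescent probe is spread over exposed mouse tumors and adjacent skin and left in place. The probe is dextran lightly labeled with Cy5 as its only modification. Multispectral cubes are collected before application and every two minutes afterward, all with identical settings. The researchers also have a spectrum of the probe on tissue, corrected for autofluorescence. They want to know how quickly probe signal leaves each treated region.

Start from the sources of light in a pixel. At low concentration, their emissions add, each contributing a spectral shape multiplied by a weight. The model therefore needs one term for each distinct emitter.

An enzyme-activated, quenched probe can supply two such emitters. Its intact form glows faintly and may differ in spectrum from its activated form. When both remain on tissue, they need separate references, or unreacted material is scored as activation.

This dextran, however, carries no quencher, and its sparse labels make self-quenching negligible. There is no conversion between two states, so a single dye term describes it:

I(λ,t) = d(t)·Dye(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).

Take Tissue and Stage from the cube recorded before application, and use the corrected probe spectrum as Dye. Solve for the weights at every pixel by nonnegative least squares. Sum d over each treated region, subtract its pre-probe value, divide by area, and plot against time.

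The ordinary fit answers the question. A second, nearly identical dye term would only let noise split one signal between two weights.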